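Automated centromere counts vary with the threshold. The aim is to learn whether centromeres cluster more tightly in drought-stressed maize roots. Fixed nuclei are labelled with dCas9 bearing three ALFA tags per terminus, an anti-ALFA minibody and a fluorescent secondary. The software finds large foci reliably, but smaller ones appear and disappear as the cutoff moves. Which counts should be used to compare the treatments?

Improve the labelling before trusting any of them, because missed foci can mimic clustering and a lower threshold admits noise. Restain both treatments using dCas9 with six tags per terminus. Under two-layer detection, signal scales nearly proportionally from three to twelve total tags, so expect roughly double the brightness. Short linkers will not substitute for those copies, and twelve per terminus labels more weakly with more background. The evidence for this gain is narrow, so verify it at matched protein concentrations. Compare treatments once counts hold steady across nearby thresholds.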